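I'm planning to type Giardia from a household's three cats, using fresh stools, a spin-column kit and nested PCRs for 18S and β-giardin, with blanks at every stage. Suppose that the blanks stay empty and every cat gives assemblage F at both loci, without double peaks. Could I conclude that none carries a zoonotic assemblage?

Carry-over is the usual fear with nested PCR, but empty blanks would make it unlikely.

I'd look harder at counting two related measurements as separate proof. If both lose the same information, they will match and still be incomplete. In phage sequencing, two indicators from one library can place a genome's end at the same wrong position, because terminal sequence goes missing for reasons unknown.

Your traces likewise show only what amplified. Each PCR probably favours certain assemblages, so a mixed infection could look like pure F and wrongly reassure the household.

You could conclude that F is present, but zoonotic status would be undetermined, because both assays often miss assemblage B. Run glutamate dehydrogenase on all three cats, and repeat any unexpected B before reporting it. A failed reaction settles nothing. Write "none detected" only after successful testing with assays that can find both A and B in a mixture.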